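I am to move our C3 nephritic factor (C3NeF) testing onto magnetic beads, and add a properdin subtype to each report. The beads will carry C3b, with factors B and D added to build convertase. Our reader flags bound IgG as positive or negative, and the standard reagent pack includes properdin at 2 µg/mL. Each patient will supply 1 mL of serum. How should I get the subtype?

The report will describe activity, yet my reader only says whether enough antibody sticks. A signal can shrink considerably without crossing a cutoff, particularly under a mild challenge.

My challenge would be properdin below its circulating level. On ELISA plates, most antibodies that stabilize convertase only without properdin still score positive at this dose. I suspect that beads will behave similarly, so I would mislabel inhibited antibodies as independent.

Persistent positivity therefore cannot give me the subtype. I'll measure convertase stabilization on rabbit erythrocytes with and without a properdin inhibitor. Activity in both conditions means independent, activity only under blockade means inhibited, and activity only without blockade means dependent. For support, I'll titrate properdin on the beads at zero, 0.5–4 µg/mL and higher, and check whether the curves separate functionally typed references.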